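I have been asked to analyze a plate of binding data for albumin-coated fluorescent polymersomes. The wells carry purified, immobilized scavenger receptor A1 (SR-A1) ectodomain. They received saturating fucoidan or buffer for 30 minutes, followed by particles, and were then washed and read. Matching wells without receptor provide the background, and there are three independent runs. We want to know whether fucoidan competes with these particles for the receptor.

The usual approach compares coated-particle signal with and without fucoidan, which can miss blockade in living macrophages. In serum-free RAW 264.7 cells, saturating fucoidan raises uptake even of bare polymersomes, so coated particles must be judged against that rise.

My wells contain purified receptor, however. Without cells, there is no uptake to enhance, and the ordinary comparison holds. I will subtract the matching receptor-free background and divide the fucoidan signal by the buffer signal within each run. A ratio consistently below one supports competition.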